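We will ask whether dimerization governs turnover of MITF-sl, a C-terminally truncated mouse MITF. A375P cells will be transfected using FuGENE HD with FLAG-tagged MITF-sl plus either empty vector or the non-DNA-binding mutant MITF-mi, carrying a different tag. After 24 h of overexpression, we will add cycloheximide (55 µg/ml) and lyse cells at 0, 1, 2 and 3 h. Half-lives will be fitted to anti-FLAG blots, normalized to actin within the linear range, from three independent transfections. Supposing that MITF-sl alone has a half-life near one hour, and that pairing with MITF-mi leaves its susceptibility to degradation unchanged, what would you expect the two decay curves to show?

Let's start with what the blot follows. Cycloheximide at 55 µg/ml should stop nearly all translation within minutes, and anti-FLAG detects only MITF-sl, since its partner has a different tag. We are therefore watching an existing pool disappear. With a one-hour half-life, our four time points cover three halvings, which is a useful window, and actin should barely change over that period.

We might worry that extra MITF-mi could compete for the degradation machinery and slow the loss of MITF-sl without changing its intrinsic susceptibility. That would require a limiting ligase or the proteasome to be near saturation. Adding a comparable amount of a second construct raises the MITF load perhaps a few-fold, but that is still a small share of cellular protein turnover, and the rapid loss of overexpressed MITF-sl alone gives us no hint of a bottleneck. Competition for transcription or translation is more plausible, but it would change the starting band intensity, which drops out when we normalize each curve to its own time zero.

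We should also consider that MITF-mi retains its dimerization region, so it can keep MITF-sl off DNA and may alter its location. That could matter for turnover in general, but we have supposed that paired MITF-sl is just as degradable. If both pools decay at the same rate, any mixture of them decays at that rate too.

So we expect two essentially overlapping curves, falling from 100% to roughly 50%, 25% and 12.5% at one, two and three hours. On a semilog plot they should have the same slope, with fitted half-lives near one hour and the most scatter at the faint final point. Provided the proteins do pair in these cells, we would conclude that pairing with MITF-mi does not measurably alter turnover. We would not have shown that dimerization itself is irrelevant, because MITF-sl can also form homodimers in the empty-vector condition.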